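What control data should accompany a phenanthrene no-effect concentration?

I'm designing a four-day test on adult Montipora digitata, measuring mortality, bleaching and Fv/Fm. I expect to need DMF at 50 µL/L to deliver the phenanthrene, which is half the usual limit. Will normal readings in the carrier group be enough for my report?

No, you should also record mesenterial filament ejection. DMF elicits it in at least one clone of this coral, with an onset probably under the limit, whereas your endpoints detect nothing in four days at 30 times your dose. Solvent-free dosing is preferable, but the stirred-seawater approach would need validating for something as hydrophobic as phenanthrene. For this test, use the smallest workable DMF dose throughout, add a seawater-only group, and score ejection blind under a stereomicroscope in six fragments per group at 96 h before accepting the carrier control.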